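Lumping together things that respond differently drags an effect toward zero. I met this twice in today's reading.

When people experience a rubber hand as an extra hand, using one from the wrong side lowers their sense of owning it, yet they still feel brushing on both. A score combining those answers needs many more volunteers to detect the difference.

And when cells are sorted into resting and dividing groups before stress, many dividers subsequently rest and survive well. They lift their group's average, so the advantage of resting shrinks unless each lineage is followed and classed separately.

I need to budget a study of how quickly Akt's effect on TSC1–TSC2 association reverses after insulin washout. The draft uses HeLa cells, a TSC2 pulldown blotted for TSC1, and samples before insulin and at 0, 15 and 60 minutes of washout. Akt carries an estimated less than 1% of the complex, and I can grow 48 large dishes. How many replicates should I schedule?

That depends on the effect size, and the draft makes it tiny. Complexes on Akt are my ownership rating, and free complexes are the steady answer averaged in, here weighted at least a hundred to one. Halving TSC1 in the bound pool would move the total by 0.5% or less. No affordable replication would resolve that, and I might mistake a flat curve for instant recovery. I can't follow individuals as the microscopists do, so I must sort them during capture.

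I'll budget for Akt pulldowns and track the subunit ratio within them. Low recovery means spending dishes on milligrams of lysate per sample. Twelve will go to a pilot with pan-Akt antibody and an IgG control. If three dishes per sample suffice, the remainder gives three independent courses of four points. In each eluate I'll measure Akt, TSC2 and TSC1. Reversal should appear as TSC1/TSC2 returning to its starved value, with TSC2/Akt showing whether the amount of bound complex changes too.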